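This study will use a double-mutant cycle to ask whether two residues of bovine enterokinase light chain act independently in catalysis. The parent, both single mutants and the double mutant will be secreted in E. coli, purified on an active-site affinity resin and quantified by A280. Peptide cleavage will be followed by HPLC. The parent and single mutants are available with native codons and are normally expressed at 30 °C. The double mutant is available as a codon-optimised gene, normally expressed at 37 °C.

The double mutant will first be rebuilt in the native coding background, and all four proteins will share one expression temperature, host, induction and purification. Apparent kcat for this enzyme can differ severalfold across gene versions or temperatures despite affinity purification, so the existing constructs could make a production difference look like coupling.

We will prepare three independent sets of the four proteins at 30 °C. For each set, we will calculate the coupling ratio as (double × parent)/(first single × second single), where a value of one indicates independence. Uncertainty will come from the spread of the log ratio across sets, because repeat injections do not capture batch variation.

The primary quantity will be kcat/Km, which tends to shift less because Km often moves with kcat. Where titration is possible, kcat will be Vmax divided by active-site concentration. This corrects for inactive protein, although Km shifts and poor fits remain.

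Because even matched ratios can reverse between conditions, the cycle will be repeated with expression at 37 °C. We will conclude that the residues are coupled only if the ratio departs from one beyond its uncertainty, in the same direction, at both temperatures.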